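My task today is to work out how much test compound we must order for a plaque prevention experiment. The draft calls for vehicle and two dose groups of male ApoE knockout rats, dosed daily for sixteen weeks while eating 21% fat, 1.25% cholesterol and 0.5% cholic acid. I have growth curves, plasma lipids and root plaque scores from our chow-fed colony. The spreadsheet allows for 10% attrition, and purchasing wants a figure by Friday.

The quantity depends on how many rats reach week sixteen, and with this feed that could be none. Knockouts can die abruptly in the first two weeks, seemingly of pulmonary edema, even though ordinary rats manage for months. No attrition allowance fixes that.

So I must settle the diet before the order. I will first see whether our chow plaque scores are large and consistent enough to reveal a drug effect. If they are not, I will budget at least four weeks to try a cholate-free Western diet in a few knockouts. That includes twice-daily breathing checks, lipids at baseline, about day five and weekly, and necropsy of any loss. Labored breathing means euthanasia, and steadily soaring lipids, edema or emboli mean dropping the diet. The lethality evidence is narrow and labs disagree, which is why I want our own check.

On Friday I will request pilot costs only. Group size and compound quantity can follow once I know the plaque burden and variability on a diet these rats survive.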